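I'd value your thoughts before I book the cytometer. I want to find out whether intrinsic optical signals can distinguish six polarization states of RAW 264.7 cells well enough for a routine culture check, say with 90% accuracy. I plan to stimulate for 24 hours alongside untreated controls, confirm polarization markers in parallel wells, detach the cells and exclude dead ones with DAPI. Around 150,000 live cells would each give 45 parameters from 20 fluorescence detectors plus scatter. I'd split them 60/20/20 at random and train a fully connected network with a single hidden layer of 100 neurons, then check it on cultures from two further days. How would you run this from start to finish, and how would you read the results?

Your single hidden layer could in principle miss useful structure, but it would have to cost several points to change your decision. With about 5,200 parameters, 90,000 training cells and 45 correlated intensity measurements, it should have ample flexibility. Real overlap between states is a likelier limit, and depth won't remove that. One deeper model compared on the validation set would be a cheap check.

The larger risk is that the network learns features of particular wells or of that day's run, which a random split shares between training and testing. That can inflate accuracy considerably, but your two further days test it directly.

I'd go ahead as planned. Keep seeding density, medium, detachment and time to acquisition consistent, use several wells per state, and confirm the markers each day. Run beads, hold detector settings fixed, use the same DAPI concentration throughout and acquire tubes in mixed order. Gate live singlets, apply an arcsinh transform to fluorescence, and fit scaling on the training set only. Use the validation set for early stopping, then freeze everything before scoring the test set and the later cultures.

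Read each day's confusion matrix as well as overall accuracy, remembering that chance is about 17%. Around 90% or better on both later days, with no state failing badly, supports routine use. A high internal score that falls on later days means you need to train across days and test on fresh ones. Consistent confusion between the same states suggests optical overlap, though a majority vote across cells may still identify the culture reliably.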